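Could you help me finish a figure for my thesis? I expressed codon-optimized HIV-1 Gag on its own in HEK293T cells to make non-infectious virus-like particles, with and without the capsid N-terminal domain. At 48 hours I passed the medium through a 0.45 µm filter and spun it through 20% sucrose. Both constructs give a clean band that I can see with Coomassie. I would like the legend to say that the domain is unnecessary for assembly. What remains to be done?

Such bands arise whenever Gag leaves cells in anything that passes a filter and sediments, which probably includes membrane scraps loaded with aggregates. A mutant making no recognizable particles can therefore stain strongly. Evidence on this deletion is thin and conflicting, so check yours directly.

Repeat the transfections independently, adding empty vector, and fix cells at 48 hours for thin-section electron microscopy. Look for round buds and free shells near 100 nm, using full-length Gag as your reference. If the mutant shows only dense membrane patches, image its pellet too. Write "unnecessary" only if you see particles.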